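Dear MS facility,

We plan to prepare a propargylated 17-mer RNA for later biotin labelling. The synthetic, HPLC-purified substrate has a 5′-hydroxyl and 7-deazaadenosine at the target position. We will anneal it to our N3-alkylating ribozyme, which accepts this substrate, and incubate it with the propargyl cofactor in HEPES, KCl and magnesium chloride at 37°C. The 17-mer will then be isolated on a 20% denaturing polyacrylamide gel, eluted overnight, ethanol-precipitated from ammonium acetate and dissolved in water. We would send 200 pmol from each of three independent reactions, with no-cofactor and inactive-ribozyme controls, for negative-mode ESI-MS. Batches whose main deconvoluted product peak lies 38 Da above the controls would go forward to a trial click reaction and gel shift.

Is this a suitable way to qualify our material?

A propargyl group replacing hydrogen adds C3H2, or about 38.02 Da, so the expected shift is correct. Let's ask how a batch could show that shift and still be useless for labelling.

The obvious impostor is potassium, which adds about 37.96 Da when it replaces a proton. Routine deconvolution of a 17-mer would not reliably separate the two, and the reaction contains KCl. However, we then run a denaturing gel and precipitate from ammonium acetate, which should displace most of the potassium. Any remainder would usually give a minor ladder of adducts, and it would appear in both controls, which see the same salts. It is very unlikely to become the main peak only in the three complete reactions. A potassium adduct would also fail the trial click.

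Next we might worry about losing the modified base. Alkylation at N3 of ordinary adenosine weakens the glycosidic bond, which could matter during incubation and overnight elution. Here the target is 7-deazaadenosine, whose linkage is much more resistant to cleavage, and we know the ribozyme accepts it. Substantial base loss or hydrolytic ring opening would change the mass, so neither would pass unnoticed.

What can mass alone miss? Rearrangement of the alkyne to an allene would leave it unchanged, but these mild conditions give little reason to expect that, and the click reaction tests directly for a usable alkyne. Mass also does not locate the modification. Still, base pairing directs the ribozyme to its target, and the inactive-ribozyme control would reveal background alkylation by the cofactor. Unmodified RNA will probably travel with the product on the preparative gel, but we would see it in the spectrum and as unshifted material after the click.

I would go ahead as planned. The cleanup, matched controls and functional test cover the plausible ways of being misled, and I am fairly confident that the risk of qualifying unusable material is low.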